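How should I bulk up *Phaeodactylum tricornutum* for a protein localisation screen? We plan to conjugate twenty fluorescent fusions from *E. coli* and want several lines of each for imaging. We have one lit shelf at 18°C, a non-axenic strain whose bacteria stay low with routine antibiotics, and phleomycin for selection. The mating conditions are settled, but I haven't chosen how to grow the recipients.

Bulking up also determines what condition your cells are in, and that condition follows them into the next procedure. For example, nematodes grown just four degrees warmer largely lose one granule response to a later heat shock, possibly because they have acclimated.

Your growth plates could likewise influence all twenty matings. The obvious choice, mineral agar, happens to be the poorer one for this alga, and could leave you short of lines for the less efficient constructs. The evidence comes from one strain, and the mechanism is unsettled.

Use ½×L1 with 1% agar and 5% LB for growth as well as mating. Compared with plain plates, you get roughly double the cells from your shelf, and those cells give roughly double the exconjugants at matched density. Bacteria at your level are no reason to leave LB out. Grow for four days, confirm by microscopy that they haven't taken over, and use 200 µL of diatoms at 5 × 10⁸ cells/mL per mating.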